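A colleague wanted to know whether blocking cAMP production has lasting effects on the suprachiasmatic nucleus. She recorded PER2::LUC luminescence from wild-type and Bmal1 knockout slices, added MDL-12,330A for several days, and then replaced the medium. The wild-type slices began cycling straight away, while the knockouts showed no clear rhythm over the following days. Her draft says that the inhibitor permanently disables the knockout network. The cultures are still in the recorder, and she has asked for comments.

Most people would do as she did: change the medium, wait, and take the wild-type response as proof that the drug has gone. However, knockout slices given prolonged MDL-12,330A or H-89 usually remain arrhythmic at this stage and resume cycling only after a second washout. Her traces cannot yet support the word "permanently."

Wild-type cells have their own clocks, whereas knockout rhythms depend on communication between cells. A trace of leftover drug might silence only the knockouts, or they might need another stimulus from fresh medium. Nobody knows which explanation holds.

I recommend that she keep the cultures and finish as follows.

1. Retrieve each slice's pretreatment peak intervals, ideally from about a week of recording.
2. Let the current recording reach three to seven days, enough for several of that slice's longest cycles.
3. Move each membrane insert to a new dish holding 1.2 mL of warm, drug-free medium with 0.1 mM luciferin. Seal it and record at 36 °C for a further week or more. This is the step most likely to change her conclusion.
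4. Treat the wild-type and vehicle slices identically. In the next run, also pass some knockouts into fresh inhibitor at both changes, to see whether handling alone restarts them.
5. Remove baseline drift and look for a series of peaks, comparing their spacing with pretreatment values. A single peak or a brighter signal is insufficient. Untreated knockouts cycle irregularly, at roughly 18 hours give or take five or six, so she should not demand a steady 24 hours.
6. State what fraction recovered after each change. Only then should she challenge silent slices for viability or describe the suppression as persistent.

The evidence for this behavior is qualitative and covers one dose of each drug. The timings are suggestions, and her own two recovery fractions will show how well it holds here.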